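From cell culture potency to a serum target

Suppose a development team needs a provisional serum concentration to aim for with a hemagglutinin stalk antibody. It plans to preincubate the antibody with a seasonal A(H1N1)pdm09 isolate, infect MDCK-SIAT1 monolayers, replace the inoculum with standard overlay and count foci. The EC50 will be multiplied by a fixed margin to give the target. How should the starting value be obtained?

Standard overlay contains no antibody, so this design ends treatment just as the foci begin to develop. That can matter more than the choice of margin. There is at least one stalk antibody whose EC50 on MDCK-SIAT1 cells rises about 3- to 17-fold, against some A(H1N1)pdm09 and A(H3N2) viruses, when it is washed out after adsorption instead of maintained. Because the target equals the EC50 times the margin, any such shift passes in full into the target.

Obtain the starting value under continuous exposure. Make about eight threefold dilutions around the anticipated EC50, for example 30 down to 0.014 μg/ml when 0.6 μg/ml is expected, and include triplicates and untreated wells. Hold antibody and virus together for 1 h at room temperature, with an inoculum giving 30 to 60 foci per well. Allow 1 h at 37°C for adsorption in 24-well plates. Then exchange the mixture for 0.5% Avicel in EMEM, with each well's antibody concentration maintained in that overlay. After 16 to 20 h at 37°C, wash, fix and stain for nucleoprotein. Score clusters containing at least five infected cells, express the counts as percentages of the untreated mean, and fit the concentration giving a 50% reduction.

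Interpret this number as the concentration that halves the formation of multicellular foci. A focus can be missing because the first cell was never infected or because infection failed to spread, and the count cannot tell which. A dosing model should therefore not use it as the concentration that neutralizes half the incoming virus.

Continuous exposure is the more sensitive format, but nobody has established that it predicts protection better than washout. The team should calculate its provisional target from the continuous EC50, state the antibody timing beside it, and require in vivo protection data before fixing a dose.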